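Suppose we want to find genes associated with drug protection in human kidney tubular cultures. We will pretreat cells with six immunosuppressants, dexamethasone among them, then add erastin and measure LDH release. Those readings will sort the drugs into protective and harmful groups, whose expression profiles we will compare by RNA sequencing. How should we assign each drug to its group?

Start with what a well records. Released LDH reflects death accumulated up to sampling, so define D(t) = 100 × released LDH / total LDH after lysis. A drug's effect is then

Δ(t) = D(t) with drug − D(t) with matched vehicle.

Between two readings, Δ changes by the new death in drug wells minus the new death in vehicle wells. If vehicle wells lose enough cells in that interval, a positive Δ turns negative. One reading therefore cannot fix the sign of another.

This happens in at least one human proximal tubular line, where dexamethasone gives a positive Δ after 16 h of erastin and a negative Δ after 24 h. The same expression profile would enter opposite groups depending on the hour chosen.

For each drug, then, hold pretreatment fixed and measure Δ as killing begins and again when vehicle death is extensive. Use three independent platings with no-erastin controls, and confirm rescue separately with ferrostatin-1 and deferoxamine. Build the sequencing groups separately for each time, letting any drug that changes sign change groups.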